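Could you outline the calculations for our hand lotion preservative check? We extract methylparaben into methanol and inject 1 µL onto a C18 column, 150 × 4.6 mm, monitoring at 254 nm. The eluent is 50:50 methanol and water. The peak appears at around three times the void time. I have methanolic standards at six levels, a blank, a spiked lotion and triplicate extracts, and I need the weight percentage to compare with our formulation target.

Ordinary external calibration will do, and you can keep your methanol extracts as they are.

An injection this small can be troublesome when a polar base owes its retention to a dilute chaotropic anion, as nicotine does in a mostly aqueous eluent with a few millimolar hexafluorophosphate. Peak shape may then change between runs, calling for more salt, a matched diluent or less volume. Your eluent is simply methanol and water, and methylparaben is retained as a neutral molecule. With no counterion involved, the usual allowance for a tiny plug of stronger solvent holds.

1. Check the blank for interference and apply your normal system suitability criteria.
2. Regress standard area on concentration and inspect the residuals.
3. Convert each extract's area to a concentration c in mg/mL, staying inside the standards' range.
4. Calculate weight percent as 100 × c × V × D/m, where V is extract volume in mL, D is the dilution factor and m is lotion mass in mg.
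5. Confirm acceptable spike recovery, then compare the triplicate mean and its spread with your target.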